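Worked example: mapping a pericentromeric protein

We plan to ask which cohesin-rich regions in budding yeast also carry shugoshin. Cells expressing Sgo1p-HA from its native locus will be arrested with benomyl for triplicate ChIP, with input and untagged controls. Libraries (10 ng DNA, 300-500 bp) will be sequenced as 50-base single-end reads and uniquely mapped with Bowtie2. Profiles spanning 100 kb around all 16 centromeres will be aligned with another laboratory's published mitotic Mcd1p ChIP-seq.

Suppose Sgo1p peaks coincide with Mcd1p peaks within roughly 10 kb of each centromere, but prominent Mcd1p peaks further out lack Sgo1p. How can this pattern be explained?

Your two profiles differ in laboratory, antibody and possibly arrest conditions, so their biases won't necessarily cancel. Benomyl removes spindle tension, which favours pericentromeric Sgo1p and cohesin, and the published cells may have been in a different state. For that to explain the pattern, though, the prominent outer cohesin peaks would have to be absent from your cells. Cohesin remains on arms during a microtubule-drug arrest, largely at the same convergent gene regions, so these differences should affect peak heights much more than positions. You can compare locations, although ratios between the datasets won't give stoichiometry.

Shared ChIP bias could also create coincident peaks, particularly at highly transcribed genes, and input doesn't fully correct it. Your untagged control addresses much of this, and such a bias has no obvious reason to follow cohesin sites only near centromeres. Conversely, a weaker Sgo1p ChIP might miss outer sites, but that becomes unlikely where outer Mcd1p peaks rival inner ones carrying clear Sgo1p signal.

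The likeliest explanation is that Sgo1p associates with a pericentromeric subset of cohesin-rich sites, because its recruitment needs a centromere-derived cue that cohesin alone doesn't supply. Kinetochore-bound Bub1 phosphorylates histone H2A at serine 121, recruiting Sgo1p to nearby chromatin, and the lack of tension in benomyl keeps it there. Cohesin loaded at centromeres accumulates at neighbouring convergent genes, where it may help retain Sgo1p or bring those sites close to the kinetochore. Cohesin further out lacks that local cue and so carries little or no detectable Sgo1p. You can report this as selective pericentromeric co-occupancy in cells without spindle tension. Showing that cohesin actually positions Sgo1p would take a further experiment, such as Sgo1p ChIP after Mcd1p depletion.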